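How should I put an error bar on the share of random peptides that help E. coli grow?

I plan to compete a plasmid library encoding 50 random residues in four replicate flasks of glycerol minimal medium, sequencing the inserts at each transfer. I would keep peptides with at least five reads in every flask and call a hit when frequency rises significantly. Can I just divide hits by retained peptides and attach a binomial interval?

Best answer: Cluster the sequences first. These libraries can contain near-identical relatives that pass read filters and turn up in every flask, and one family can make up about a fifth of your list. If relatives have similar fitness, your calculation counts the same evidence repeatedly, skewing the rate and narrowing the interval. Group peptides by mismatch count, for example with single linkage, and let each family's most precisely measured member represent it. Report both sequence and family totals, then divide significantly rising representatives by families and calculate your interval from those counts.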